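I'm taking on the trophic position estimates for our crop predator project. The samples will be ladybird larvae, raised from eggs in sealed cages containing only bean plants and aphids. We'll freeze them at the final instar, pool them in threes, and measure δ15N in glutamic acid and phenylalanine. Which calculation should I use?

A small arthropod predator makes me pause before reaching for a stock constant. An increment learned from some animals will misplace others that process nitrogen differently. Spiders appear to add about 1.9‰ to the difference between these amino acids, against the usual 7.6‰, so without a separate term they come out about 0.75 of a level short.

For that to happen here, the nitrogen would have to pass through a spider or another such exception. I can list every link: bean, aphid, ladybird. Both insects are known to show ordinary enrichment, and the cages leave nothing else to eat.

So I'll use the standard equation with the C3 plant baseline, TP = 1 + (δ15N_Glx − δ15N_Phe + 8.4)/7.64. I expect a difference near 6.9‰, which puts the larvae at about 3.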